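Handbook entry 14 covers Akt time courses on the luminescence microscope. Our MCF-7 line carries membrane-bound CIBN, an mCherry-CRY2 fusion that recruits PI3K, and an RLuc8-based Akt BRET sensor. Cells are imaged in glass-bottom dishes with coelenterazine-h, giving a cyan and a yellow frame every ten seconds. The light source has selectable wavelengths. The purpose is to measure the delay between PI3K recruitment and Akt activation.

1. Find cells in the mCherry channel, because browsing with blue light activates CRY2 early.
2. Select a narrow 490 nm band and give one 100 ms pulse, initially at 55 µW/cm². This choice matters most. Although CRY2 absorbs better near 440 nm, seconds of that light depress RLuc8's cyan output for up to about two minutes. Yellow/cyan then climbs, and Akt appears to respond sooner than it does.
3. Tune irradiance multiplied by duration to the lowest value that consistently brings mCherry to the membrane. Translocation shows that the pulse works independently of the sensor.
4. Pulse a dish of sensor-only cells with substrate present, and confirm that its ratio holds steady. An unlit dish cannot test this, and our starting settings rest on limited HeLa evidence.
5. Review cyan and yellow separately against that dish. Both real signaling and suppression lower cyan, but a dip without CRY2 points to the light.
6. If a construct demands 440 nm, minimize exposure and drop frames until the control recovers. Delays within that gap cannot be measured.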